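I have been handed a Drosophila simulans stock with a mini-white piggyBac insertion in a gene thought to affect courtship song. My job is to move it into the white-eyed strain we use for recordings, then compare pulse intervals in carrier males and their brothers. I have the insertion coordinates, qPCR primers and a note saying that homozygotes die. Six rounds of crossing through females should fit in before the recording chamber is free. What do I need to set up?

I should give each eye shade its own vial and genotype them all before dropping any. My instinct would be to take the reddest females, but pigment depends on insertion site and copy number. If the stock hides another insertion, the crosses could separate the two, and mine might be the faint one. Dead homozygotes would not reassure me, because both could be lethal.

So I need a PCR from the transposon end into my gene, another within the transposon, and a genomic control, with both parental strains run alongside. Each generation I will compare females of equal age, let them lay, and then test them. An internal band without the junction band means an insertion elsewhere. Positives might still carry both, so I will continue until carriers give one shade and test again.

For qPCR, I should allow for a fall of only about a quarter. A rise would send me back to genotyping, since a wrong line need not look normal.

This precaution rests on one melanogaster stock, so I cannot assume that pale wins here.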